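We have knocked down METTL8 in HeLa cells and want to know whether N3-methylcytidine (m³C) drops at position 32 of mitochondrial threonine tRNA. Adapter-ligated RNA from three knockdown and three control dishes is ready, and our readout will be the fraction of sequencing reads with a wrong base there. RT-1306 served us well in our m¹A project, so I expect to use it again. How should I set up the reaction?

The mismatch signal at a modified base depends on the particular pairing of enzyme and modification, so success at m¹A need not transfer. For m³C, begin with ProtoScript II. Despite its M-MuLV ancestry, it crosses the site and miscopies it about as often as RT-1306, or slightly more. Incubate in the supplied buffer with 1 mM dNTPs and 10 mM DTT at 42 °C for one hour, then at 35 °C for 16 hours. That edge is unproven across sequences and buffers, but you can check it by running both enzymes on synthetic m³C RNA.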